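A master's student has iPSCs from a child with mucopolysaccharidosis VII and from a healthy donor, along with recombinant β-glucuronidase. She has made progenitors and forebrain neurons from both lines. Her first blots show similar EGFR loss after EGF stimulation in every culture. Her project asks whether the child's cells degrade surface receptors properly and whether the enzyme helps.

She should also test the lipid-raft receptor CAR (coxsackievirus and adenovirus receptor) in neurons.

**Why are her blots insufficient?** Defects can be cargo-selective. Patient neurons may degrade EGFR yet retain CAR, while progenitors degrade both.

**What should she measure?** She should stimulate healthy, patient and enzyme-treated patient neurons with recombinant canine adenovirus type 2 fiber knob, then follow CAR/actin as a percentage of baseline until healthy cells show clear loss.

**What would demonstrate benefit?** CAR would persist in untreated patient neurons but decline in treated ones. Evidence across patients is lacking, so she must check her own line.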